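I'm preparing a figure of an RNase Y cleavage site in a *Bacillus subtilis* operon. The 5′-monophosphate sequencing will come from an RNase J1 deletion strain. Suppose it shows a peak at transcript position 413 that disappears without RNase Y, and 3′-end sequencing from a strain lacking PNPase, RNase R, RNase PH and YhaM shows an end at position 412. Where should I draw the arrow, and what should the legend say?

Draw it between 412 and 413.

Peaks from *B. subtilis* lacking RNase J1 do mislead at EndoA and glmS ribozyme cuts. Those reactions leave 5′-hydroxyls that adapter ligation misses, and the monophosphate peaks appear two nucleotides downstream, sometimes farther for EndoA. Such a shift leaves a gap between the upstream fragment's last nucleotide and the apparent start of the downstream fragment.

Your ends would have no gap. The upstream piece finishes at 412 in the strain whose missing exonucleases let that end survive, and the downstream piece starts at the very next base. RNase Y also produces a 5′-monophosphate directly, which is just what your library captures. The two fragments therefore identify the same bond, and the ordinary reading applies.

In the legend, say that an RNase Y-dependent 5′-monophosphate end at 413 abuts a 3′ end at 412, and give the strain for each track. Plot both tracks at their measured coordinates and finish the figure with the arrow between them.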